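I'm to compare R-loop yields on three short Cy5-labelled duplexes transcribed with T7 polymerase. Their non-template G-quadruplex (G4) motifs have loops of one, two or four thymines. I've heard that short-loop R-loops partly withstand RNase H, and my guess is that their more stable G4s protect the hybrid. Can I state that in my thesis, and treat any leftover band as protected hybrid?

No. In this system, shorter loops do leave more of the faster R-loop band after mild digestion. But they also make the hybrid shorter and more G-rich, so stability is only a candidate cause, and an intact surviving hybrid is unproven. Longer, warmer digestion can clear such R-loops, and labs' findings differ, so I'll check my digest. I'll identify both R-loop bands using nucleotide analogues and a G4-only marker. Unless both clear, subtraction would undercount them, so I'll report their combined share of the undigested lane's DNA.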